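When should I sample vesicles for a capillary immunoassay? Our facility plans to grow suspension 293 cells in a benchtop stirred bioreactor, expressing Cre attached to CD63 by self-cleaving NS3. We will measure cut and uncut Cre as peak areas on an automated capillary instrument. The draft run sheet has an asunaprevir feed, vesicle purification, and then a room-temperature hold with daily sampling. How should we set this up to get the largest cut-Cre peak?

Sample straight after cold purification, and cancel the inhibitor feed. Asunaprevir-grown vesicles carry almost exclusively uncut fusion, while untreated cultures give vesicles yielding cut Cre and some fusion. Holding either at 22 or 37°C for up to 72 hours produces no appreciable further release, and changing the detector won't alter that.

Those findings come from western blots, so confirm your peak assignments with a small 3 µM asunaprevir culture as the fusion marker. Check equal vesicle amounts with and without drug, before and after warming, but write the run sheet with neither step.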